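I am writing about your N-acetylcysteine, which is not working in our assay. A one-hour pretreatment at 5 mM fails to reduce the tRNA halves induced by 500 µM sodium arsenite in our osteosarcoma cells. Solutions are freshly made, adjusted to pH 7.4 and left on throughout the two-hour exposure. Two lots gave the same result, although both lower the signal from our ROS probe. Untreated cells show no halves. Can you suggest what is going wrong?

The most likely explanation is that the N-acetylcysteine (NAC) is active, but arsenite is inducing halves by a route it does not block. In U2OS osteosarcoma cells, arsenite can free angiogenin and related RNases from their inhibitor, RNH1, even with NAC present. Two fresh, neutralised lots both lower your ROS signal, which makes faulty material or preparation unlikely.

For oxidation-driven cleavage, try 100 µM menadione for two hours. It frees the RNases and inhibits RTCB, the ligase that probably reseals nicked tRNA, and NAC should prevent both. This may not hold everywhere, so check your cells with vehicle, menadione, 5 mM NAC and the two together. NAC also reacts directly with menadione, so confirm any rescue with a non-thiol antioxidant.

If you need arsenite, we would consider these causes, in order:

1. Cleavage may not depend on the ROS your probe detects. Arsenite binds closely spaced protein thiols directly, and a monothiol such as NAC competes poorly. Try a non-thiol antioxidant, such as 0.5 mM Trolox. If that also lowers ROS without reducing halves, it supports this explanation.
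2. The arsenite dose may be saturating the response. At 500 µM for two hours, partial protection could be invisible, so reduce the dose or shorten exposure to one hour.
3. Pretreatment may be too short. NAC enters cells slowly and acts largely by supplying cysteine, so try 16 hours, replacing it when you add arsenite.

To separate these, run 0, 100, 250 and 500 µM arsenite for one hour, each with no NAC, one-hour pretreatment or overnight pretreatment at 5 mM. Add Trolox and its vehicle control at 250 µM arsenite. Quantify halves against full-length tRNA on unsaturated exposures, and use parallel wells for ROS, viability and phospho-eIF2α, which gives an independent measure of arsenite stress.

Protection only at lower doses points to saturation, while protection only after overnight treatment points to timing. If ROS falls but halves and phospho-eIF2α persist, NAC is leaving the underlying stress intact. That is reportable, though it does not exclude every redox mechanism. We would avoid exceeding 10 mM, since neutralised NAC adds osmotic load and can bind arsenite in the medium, mimicking protection.

If you mainly need a control that suppresses halves, try angiogenin siRNA for 48 to 72 hours, expecting a partial reduction because other nucleases can contribute.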